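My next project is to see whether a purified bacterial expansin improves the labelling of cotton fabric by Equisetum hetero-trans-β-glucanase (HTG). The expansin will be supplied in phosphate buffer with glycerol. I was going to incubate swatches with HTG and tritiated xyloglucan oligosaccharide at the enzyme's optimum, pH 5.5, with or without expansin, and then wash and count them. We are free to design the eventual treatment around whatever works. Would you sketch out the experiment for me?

Test more than one pH, because 5.5 alone could hide a useful effect. For Bacillus subtilis EXLX1 in E. coli lysate, on paper and stem celluloses, stimulation of HTG is strongest at pH 4.5, moderate at 6–6.8, and slight or absent at 5.5. Purified protein on fabric may behave differently, so check the pattern in your own system.

1. Compare expansin, its glycerol-containing storage buffer and plain buffer at pH 4.5, 5.5 and 6. The storage buffer is your matched control.
2. Set each pH using a scaled-up mock mixture, since phosphate shifts the succinate buffer.
3. Include bovine serum albumin everywhere to control for general protein effects. Use triplicate swatches of equal mass and inactive-HTG blanks.
4. Incubate sealed for 24 hours at 22°C, within HTG's linear range. Stop with 30% formic acid, wash out ungrafted label and count.
5. Subtract the blanks and divide expansin counts by storage-buffer counts at each pH.

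Should nothing stimulate, check that both proteins are active. Otherwise, continue your assays at the pH where expansin most clearly beats its control.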